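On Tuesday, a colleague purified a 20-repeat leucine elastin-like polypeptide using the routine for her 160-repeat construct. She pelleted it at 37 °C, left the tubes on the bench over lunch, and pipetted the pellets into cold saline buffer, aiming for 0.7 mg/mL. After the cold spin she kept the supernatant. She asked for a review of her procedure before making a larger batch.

The routine assumes that cooling reverses aggregation. That usually holds for her long construct, but the short one can remain aggregated well below its assembly temperature, especially beyond about 0.4 mg/mL. She may have spun out her product.

She should drop the bench pause, shorten the warming, and ice the pellets immediately. After resuspending more dilutely, she should bath sonicate on ice for 30 minutes or more before centrifuging cold. Because evidence across labs is mixed, she should confirm recovery by running both fractions of a small spin on a gel.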